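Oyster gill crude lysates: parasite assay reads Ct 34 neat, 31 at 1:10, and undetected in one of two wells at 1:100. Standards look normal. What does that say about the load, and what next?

The neat lysate is inhibited, and the load is much higher than Ct 34 suggests. A tenfold dilution should come up about 3.3 cycles later, but yours is three cycles earlier. Working back from 1:10, the neat should read about 27.7, so it underestimates the load by roughly 80-fold, or more if 1:10 is also inhibited. Gill mucus and polysaccharides are the usual culprits, and clean standards won't show their effect.

The 1:100 should land around Ct 34 to 35. Losing one well probably reflects having only a few copies, though if your standards amplify reliably there, suspect a pipetting miss or debris. With clean negatives, call the sample positive and treat the 1:10 estimate, corrected for dilution, as a provisional minimum.

Next, spin the lysate hard and run the supernatant at 1:10, 1:20 and 1:40 in triplicate. In parallel wells, spike in enough standard to give about Ct 25, and compare with the same spike in water. Quantify from the least diluted level where the spike is within about half a cycle and the next doubling adds about one cycle, then normalise to tissue mass.

If inhibition persists, add BSA at 0.4 µg/µL final, or use a column or CTAB extraction, which is also better for light infections. Retest any oysters called negative from neat lysate alone, since they could be false negatives.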